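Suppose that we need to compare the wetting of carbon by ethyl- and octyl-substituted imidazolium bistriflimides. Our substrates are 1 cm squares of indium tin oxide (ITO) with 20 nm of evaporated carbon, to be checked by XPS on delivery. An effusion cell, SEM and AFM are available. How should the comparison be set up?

The surface of interest is a thin overlayer, and the test puts liquid on it. Adhesion that suffices in one environment may fail in the next. Cultured intestinal glands, for example, can float off in magnesium-free buffer, probably because their anchoring proteins need that ion, and hormone measurements are distorted as a result.

Any carbon that gives way here exposes ITO. We would label the resulting droplets "on carbon" and probably underrate its wettability.

Such liquids do rearrange this coating, opening it by about 200 monolayers, or 100 for a short-chain triflate. XPS on delivery cannot vouch for it afterwards. We therefore deposit each liquid at 25, 50, 100, 150 and 200 monolayers, keeping undosed carbon and ITO as references. Before measuring anything, we inspect by SEM at 20,000–100,000× for exposed grains. That includes pinholes in the octyl film, which can look continuous yet contain tiny droplets on ITO. We confirm suspect spots by AFM, and compare the liquids at one dose that the carbon survives under both.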